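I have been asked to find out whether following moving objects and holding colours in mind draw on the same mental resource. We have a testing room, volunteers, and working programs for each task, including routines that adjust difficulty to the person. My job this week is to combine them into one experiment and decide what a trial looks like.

My first thought is to put tracking in the memory delay. But the colours would then have to outlast a whole task that people may favour, so memory could absorb the cost while tracking looked independent. Calibrating would not prevent that, nor would asking about tracking first.

I need one timeline. I will present colours and target cues together, run the motion, display both probes together, and only afterwards reveal which single answer I want, chosen randomly. Then I can compare each task with its own single-task baseline on identical displays.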